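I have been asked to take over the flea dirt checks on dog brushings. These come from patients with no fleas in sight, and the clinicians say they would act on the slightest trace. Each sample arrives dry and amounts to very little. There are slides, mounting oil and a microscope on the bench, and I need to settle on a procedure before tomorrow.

My instinct is to trust magnification, but tiny fragments get lost among skin flakes, and slides alone could lose me almost half the detectable positives. Wet paper tends to show traces better because the blood spreads. So I will split each dry sample, leaving out bloody crusts. Half goes on white blotting paper with three drops of water, dries for ten minutes and gets tapped clean. Half goes under the microscope in oil. Any reddish halo or typical dark red particle counts. The evidence is slim, so I will track what each test catches.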